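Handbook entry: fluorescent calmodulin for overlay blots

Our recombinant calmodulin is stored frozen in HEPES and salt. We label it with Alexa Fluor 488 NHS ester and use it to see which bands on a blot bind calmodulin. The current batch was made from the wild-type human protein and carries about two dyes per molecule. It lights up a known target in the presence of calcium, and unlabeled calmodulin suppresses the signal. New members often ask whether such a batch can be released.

A hasty verdict would reject this batch because two dyes per protein implies labeling at several sites. That matters when a maleimide is meant for one engineered cysteine, where a TCEP-resistant dimer can block the thiol and long incubation can divert dye to lysines. This reagent is an NHS ester, however, so amines are the intended targets. Human calmodulin also has no cysteine to form a disulfide. DTT treatment, a dimer gel and site mapping are unnecessary.

1. Confirm that free dye was removed, because it inflates the labeling ratio and can raise the background.
2. Record the average number of dyes per protein, so that later batches can be matched. About two is reasonable for detection.
3. Check binding to the known target with calcium and with EGTA, because amine labeling can impair function and calcium-dependent binding should disappear with the chelator.
4. Keep the competition control, which shows that the signal reflects calmodulin binding. The blot makes no claim about dye position.
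5. Release the batch once these routine checks pass, and freeze aliquots away from light.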